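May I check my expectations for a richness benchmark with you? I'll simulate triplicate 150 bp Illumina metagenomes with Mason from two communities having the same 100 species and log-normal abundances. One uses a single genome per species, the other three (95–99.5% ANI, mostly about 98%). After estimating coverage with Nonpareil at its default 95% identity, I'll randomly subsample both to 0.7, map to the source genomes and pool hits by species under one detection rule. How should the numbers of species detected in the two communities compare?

The comparison depends on whether Nonpareil treats reads from sister strains as redundant. If it counted them as unrelated, the three-strain community would need up to about three times as many reads to reach 0.7 coverage, and that extra depth would reveal more rare species.

At 98% ANI, however, a full 150 bp overlap contains about three differences, while a 95% threshold allows seven. Even a 75 bp overlap averages only 1.5 differences against an allowance of three. Roughly nine in ten overlaps between typical strains, or more, should therefore pass, with sequencing error lowering this slightly. Pairs near 95% ANI will fail about half the time, but they are a minority, and at least a third of within-species overlaps come from the same strain anyway. Strain-specific accessory genes add some further diversity if these are real genomes. A rough estimate is that the required reads rise by several percent to a few tens of percent, which would move only the few species already near the detection threshold. This reasoning applies to the alignment kernel implied by the identity setting, since exact k-mer matching is more sensitive to strain differences.

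Mapping could work in the opposite direction if reads were divided among three references and each had to pass detection separately. Pooling by species before applying the rule removes that penalty, provided reads matching several sister strains are retained and any depth or breadth is expressed against one genome's length rather than the sum of three.

The two communities should therefore yield about the same number of detected species at 0.7 coverage, with at most a small excess in the three-strain community. Both counts may fall below 100, depending on the abundance spread and detection rule, because 0.7 describes abundance-weighted sequence coverage rather than the fraction of species found.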